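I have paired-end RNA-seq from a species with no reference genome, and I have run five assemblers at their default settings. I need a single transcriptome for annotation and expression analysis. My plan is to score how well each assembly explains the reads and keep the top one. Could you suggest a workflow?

Rank all five under both RSEM-EVAL and TransRate, using identical reads and one minimum contig length. Either alone largely predetermines your answer. RSEM-EVAL rewards completeness, and its size penalty often lets duplication and misassembly pass, while TransRate rewards lean, correct contigs even when they are fragments. Experience varies between labs, so see whether your rankings actually conflict.

If they do, count known proteins recovered nearly whole by single contigs, and use duplicated BUSCOs to gauge redundancy. Among the candidates with similarly high recovery, keep the least redundant.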